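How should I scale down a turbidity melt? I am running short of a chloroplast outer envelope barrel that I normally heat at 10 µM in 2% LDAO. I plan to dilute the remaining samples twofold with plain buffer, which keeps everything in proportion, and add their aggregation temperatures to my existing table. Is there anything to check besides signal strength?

Measure two concentration series before extending that table. Span roughly eightfold with protein and LDAO changing in proportion, and fivefold with only protein changing, all at one ramp rate. They can point opposite ways. Removing protein alone may raise your midpoint, whereas diluting everything may lower it, seemingly because losing detergent costs more protection than losing protein gains. Abundant micelles are no guarantee against this, so preserving proportions does not preserve comparability. How widely this holds is uncertain, and your series will tell you. Compare table entries only at identical protein and detergent concentrations.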